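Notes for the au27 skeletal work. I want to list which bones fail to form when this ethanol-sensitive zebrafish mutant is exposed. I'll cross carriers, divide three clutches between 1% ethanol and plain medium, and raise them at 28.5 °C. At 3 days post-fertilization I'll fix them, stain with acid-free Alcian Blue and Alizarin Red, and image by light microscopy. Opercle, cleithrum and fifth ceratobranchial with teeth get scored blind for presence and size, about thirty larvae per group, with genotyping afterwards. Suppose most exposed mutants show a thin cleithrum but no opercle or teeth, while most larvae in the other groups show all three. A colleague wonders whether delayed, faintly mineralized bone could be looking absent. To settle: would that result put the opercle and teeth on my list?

Imagine that the list turns out wrong, although the control larvae stained well and the genotyping was sound. The step to suspect is equating no red stain at three days with failure to form. Alizarin Red reports accumulated mineral, so osteoblasts, unmineralized matrix and tooth germs can all be present without showing. Your controls establish that normally timed bone is detectable, and that neither ethanol nor the mutation alone delays it much. They can't exclude a delay that appears only when the two are combined, which is just what an ethanol-sensitive mutant might show.

The delay wouldn't need to be large. The cleithrum mineralizes first, whereas the opercle and first teeth are only just becoming stainable at around three days. A lag of roughly half a day could erase them from your images, and 1% ethanol can slow development even in wild types. A thin cleithrum with the later elements missing is exactly what a younger or poorly mineralizing larva would look like. The acid-free method avoids acid decalcification, and the stained cleithrum shows that dye got in, but neither guarantees that tiny deposits will be visible by light microscopy. Your colleague's explanation is therefore at least as plausible as true loss.

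So no, that result would support only "no detectable mineralization at 3 days" for the opercle and teeth. Raise siblings to five and six or seven days, as survival permits, record length and other staging features, and image Alizarin Red by fluorescence. Genotype any that die so that you don't follow only mildly affected survivors. For elements still missing, check sp7 at the opercle and pitx2 or dlx2b at the tooth germs. Late appearance means delay, and a rudiment without mineral suggests a differentiation or mineralization defect. List an element as failing to form only if it stays absent once the larvae are well past its normal stage.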